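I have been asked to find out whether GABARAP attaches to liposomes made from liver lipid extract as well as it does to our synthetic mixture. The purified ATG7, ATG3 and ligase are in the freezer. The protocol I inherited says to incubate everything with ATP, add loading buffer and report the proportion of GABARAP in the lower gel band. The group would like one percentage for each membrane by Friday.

What else could end up in that lower band? ATG7 has to AMPylate GABARAP before transfer, and with LC3B that soluble intermediate can run where the lipid conjugate does. I don't know whether GABARAP behaves identically, but if so, a membrane that supports no conjugation could look respectable. Dropping ATP would reassure me falsely, since both forms would vanish.

So I need to separate them while the vesicles are intact. I will preclear the proteins, run the reactions, centrifuge at around 180,000 × g for 30 minutes and immediately draw off all the liquid. After making both fractions up to one volume, I will load equal amounts. My figure will be the lower pellet band divided by every GABARAP band in the pair of lanes, times 100.

Each membrane gets a minus-ATG3 tube, alongside minus-ATP and minus-liposome controls. An ATP-dependent lower band that stays soluble and survives without ATG3 would indicate the intermediate.

Extract vesicles might sediment differently, so I will track recovery with fluorescent lipid and spin longer if it is poor.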